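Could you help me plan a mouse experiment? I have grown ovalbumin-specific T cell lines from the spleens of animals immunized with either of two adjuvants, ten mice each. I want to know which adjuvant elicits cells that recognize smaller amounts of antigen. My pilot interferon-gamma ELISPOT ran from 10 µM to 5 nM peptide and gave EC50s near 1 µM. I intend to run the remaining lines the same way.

Extend the dilutions to about 10 pM. Each line mixes many clones, and its EC50 reflects the majority. A sensitive minority barely moves that midpoint but adds a low-dose tail, which your series could cut off. Decide now to compare the lowest concentration giving at least twice background, before subtraction, using a Mann–Whitney test. Larger responses also stay detectable longer, so check that backgrounds are similar and that any tail survives scaling each curve to its maximum. Evidence for this readout is limited, so repeat several titrations before choosing an adjuvant.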